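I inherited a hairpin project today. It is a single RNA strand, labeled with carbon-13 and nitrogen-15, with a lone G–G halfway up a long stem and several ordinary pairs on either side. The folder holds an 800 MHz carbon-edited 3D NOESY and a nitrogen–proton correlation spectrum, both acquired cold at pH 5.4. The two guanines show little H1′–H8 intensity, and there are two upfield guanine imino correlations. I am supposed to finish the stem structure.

My first impulse is to enter two anti bases, but this site sits inside a double helix, where guanines can take turns being syn. Isotope editing will not restore an NOE broadened by that motion. Nor can I award a bond to each imino, since even an exposed one may persist in this buffer.

I will therefore sketch a Hoogsteen pair that switches orientation, with the anti guanine donating to O6 and N7 and the syn imino left free. The broadened volumes stay out of my distance table.

What I most need is a sample that holds still. I will request a synthetic hairpin with N1-methylguanosine at one of the two positions. With enough material, I can measure its C8 at natural abundance. A value about 4 ppm downfield of the anti stem guanines, backed by an H1′–H8 NOE rivaling cytosine H5–H6, would convince me it is syn.

The precedent is just a few short duplexes, so I also need the syn imino to vanish while the others stay put. Then I can refine the two orientations independently.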